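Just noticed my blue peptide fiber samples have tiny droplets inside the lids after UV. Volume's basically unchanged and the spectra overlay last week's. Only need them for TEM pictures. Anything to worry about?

No, there is nothing to worry about. The droplets are almost certainly condensation, because the lamp warms the sample slightly and a little water collects on the cooler lid. With the volume essentially unchanged and the spectra matching last week's, you can go ahead with TEM.

1. Let the samples cool with the lids on, then tap the droplets down or give them a brief pulse spin. Mix gently, as sonication or hard vortexing can shorten the fibers.
2. Make the grids as usual. If you need a starting point, dilute to about 0.1 mM just before use, leave 5 µL on a glow-discharged carbon grid for a minute, blot, rinse with water and stain with 1 to 2% uranyl acetate.
3. Prepare a second grid at a further fivefold dilution, since overcrowding is a common reason for unusable fiber pictures.

The water rinse matters most if your samples are in phosphate buffer, which precipitates uranyl stain. There is no need to change your UV setup while the samples keep coming out blue.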